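To apportion a tissue's protein-degrading activity, biochemists block the proteasome subunit β5i with PR-957 and measure what disappears. One subtype containing β5i requires a higher dose, possibly because an adjacent subunit alters the site. Calibrating on a more sensitive subtype leaves some of its contribution uncounted.

More generally, a dose established on one target can understate another.

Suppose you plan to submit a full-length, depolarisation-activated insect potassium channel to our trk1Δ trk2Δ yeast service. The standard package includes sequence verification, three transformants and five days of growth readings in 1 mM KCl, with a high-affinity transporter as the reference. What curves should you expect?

Our package is also calibrated on a sensitive reference, and a target needing more input may never rise above background. Potassium corresponds to the inhibitor dose, and your channel possibly to the less sensitive subtype. We suspect its curve would match empty vector even if it works.

The precedent is full-length hERG, which can rescue at about 5–10 mM KCl but not at 1 mM or less, probably because it stays mostly shut at yeast's membrane potential. Results are inconsistent across laboratories, and your channel's requirement must be measured.

Order a series from 0 to 100 mM, including 2, 5, 7.5, 10, 15 and 20 mM, with empty vector at every step. As with too much inhibitor, too much potassium destroys specificity. If a reproducible growth advantage appears, run subsequent assays just below the level that lets empty vector grow.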